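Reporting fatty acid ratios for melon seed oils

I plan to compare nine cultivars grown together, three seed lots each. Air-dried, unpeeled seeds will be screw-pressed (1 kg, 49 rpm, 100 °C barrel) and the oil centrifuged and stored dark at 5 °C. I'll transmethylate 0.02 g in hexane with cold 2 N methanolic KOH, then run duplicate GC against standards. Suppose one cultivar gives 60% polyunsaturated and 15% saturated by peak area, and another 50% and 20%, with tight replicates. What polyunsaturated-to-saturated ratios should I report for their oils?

The ratio is the summed polyunsaturated peak area divided by the summed saturated area, so the amount of oil weighed and the overall recovery cancel. Only a selective loss or response could distort it.

Hot pressing is one candidate, since linoleic acid, the main polyunsaturate in melon seed oil, oxidises faster than saturated acids. However, the oil spends only seconds to minutes in a 100 °C barrel, with limited air and its own tocopherols. Lowering a ratio from 4.0 to 2.5 would require destroying nearly 40% of the polyunsaturates. Even a peroxide value of 20 meq/kg corresponds to only about 0.5% of them, and cold, dark storage should add little. Selective extraction is similarly minor, because pressing expels bulk storage triacylglycerols without appreciably sorting them, and the hulls contribute little lipid. All cultivars also receive the same treatment, and the pressed oil is itself the material being described.

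Cold methanolic KOH converts glycerides but does not methylate free fatty acids. Oil from sound, dried seeds usually contains only around a per cent or two of these, so their omission would barely move the ratio. Assuming flame ionisation detection, the C16 and C18 esters that dominate these oils also respond within a few per cent of one another, making area a good approximation to mass. Neither effect approaches the difference observed.

The ratios to report are 60/15 = 4.0 for the first cultivar and 50/20 = 2.5 for the second. They should be described as polyunsaturated-to-saturated ratios of the screw-pressed oils, based on methyl ester peak areas. For the final table, the duplicate injections should be averaged, a ratio calculated for each seed lot, and the mean and standard deviation given across the three lots.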